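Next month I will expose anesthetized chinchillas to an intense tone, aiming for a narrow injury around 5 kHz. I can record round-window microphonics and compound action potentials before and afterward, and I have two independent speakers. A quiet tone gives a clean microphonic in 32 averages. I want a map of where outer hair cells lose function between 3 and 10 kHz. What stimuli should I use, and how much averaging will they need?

Sweep a suppressor through the places you want mapped, 3 to 10 kHz, and keep a probe at its frequency divided by 2.1. Use 55 dB SPL for the suppressor and 30 for the probe, one per speaker. Much louder suppressors may hide lost amplification. At the probe frequency, calculate the complex difference, probe alone minus probe with suppressor, and plot its change against suppressor frequency.

Nearly equal tones seem more natural, but they sample the probe's peak, where adjacent cells oppose one another electrically. Around 4 kHz, expect that difference to lie about 18 dB below the microphonic. The wider spacing samples cells acting together and leaves it only about 8 dB below.

To preserve your signal-to-noise ratio at D dB down, multiply the averages by 2 × 10^(D/10). That means about 400 per condition instead of 4,000. The evidence behind these sizes is thin, so pilot several neighboring frequencies.

Accept baselines 6 dB above noise that repeat within about 5 dB. For probes below 2 kHz, treat steep phase slopes as possible neural contamination. Finally, check that the dip matches the action potential threshold shift.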